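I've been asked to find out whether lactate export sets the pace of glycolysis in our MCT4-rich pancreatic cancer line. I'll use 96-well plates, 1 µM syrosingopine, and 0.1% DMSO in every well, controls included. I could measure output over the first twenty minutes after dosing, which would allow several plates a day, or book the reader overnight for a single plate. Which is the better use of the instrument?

Solvent effects come to mind first, but the DMSO is matched throughout. What bothers me more is taking a rate just after disturbing a steady flow. When an outlet shrinks, outflow drops at once. Then the pool upstream fills, the gradient steepens, and flow can recover without the source ever having slowed.

My pool is cytoplasmic lactate. In the first minutes, some of the lactate missing from the medium may simply be collecting inside the cells. I would record that as lost glycolysis and wrongly call export limiting. Recovery can be nearly complete in pancreatic lines, but other labs see lasting decreases in other cancers, so I have to find out what ours does.

Overnight it is, then: about 16 hours, with early readings included and slopes compared after any lag. I'll match density, volume, buffering and starting pH, and check the total against endpoint lactate.

A long run also lets the medium sour, and a fall in intracellular pH from 7.2 to 7.1 costs pancreatic cells about a fifth of their flux. I'll record medium pH and follow the cytoplasm with calibrated cSNARF1. Since the dose won't tell me how much permeability is left, I'll measure that from the initial efflux after five minutes in 30 mM lactate. I'll call export limiting only if sustained flux falls in proportion to permeability while intracellular pH holds still.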